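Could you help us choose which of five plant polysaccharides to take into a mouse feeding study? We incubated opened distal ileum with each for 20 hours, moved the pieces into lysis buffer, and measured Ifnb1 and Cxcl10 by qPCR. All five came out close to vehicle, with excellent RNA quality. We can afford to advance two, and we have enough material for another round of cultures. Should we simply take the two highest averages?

Hold off on ranking, because your extracts may have missed the responding cells. Over 20 hours, villi fall into the medium, and they can contain all the measurable induction. Excellent RNA from the leftover wall cannot exclude this.

Use the extra round as follows.

1. Within each mouse, give every candidate and vehicle both patch-bearing and patch-free segments. Villi from segments with a Peyer's patch can react more strongly, so uneven allocation could pick your winners for you.
2. Harvest on ice, combining each well's medium with the tissue and well rinses. Try 500 × g for five minutes at 4 °C, checking in a pilot that this brings down the villi.
3. Lyse that pellet immediately, and process the wall as a different sample.
4. Compute 2^−ΔΔCq against vehicle from the same mouse, fraction and segment type.

Advance the candidates with the strongest induction that holds across mice, comparing like fractions and checking that pellet yield and integrity resemble vehicle. Evidence for villus-only responses is narrow, so assay the wall for every compound too. If everything stays flat, check earlier times and compound activity before feeding anything.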